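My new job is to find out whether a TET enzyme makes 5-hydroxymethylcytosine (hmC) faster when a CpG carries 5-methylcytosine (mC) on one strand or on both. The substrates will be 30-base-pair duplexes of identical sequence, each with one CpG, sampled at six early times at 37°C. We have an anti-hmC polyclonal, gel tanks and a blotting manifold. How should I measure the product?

The enzyme's taste in flanking bases would be the usual worry, but the sequences are identical.

What does differ is the product, so one detector would be comparing different molecules. If it overlooks one, that reaction will seem not to happen. Primers for a drug-target gene in a cattle mycoplasma fail like this, skipping a divergent second version, so mutations there go unreported.

My substrates will initially give hmC/C and hmC/mC respectively. With a native gel shift, I could undercount the first and credit the enzyme with a preference belonging to the antibody.

An anti-hmC polyclonal can bind hmC/mC and hmC/hmC yet barely bind hmC/C, even when concentrated. The evidence is slight and the reason unknown, but a blank zero-time sample wouldn't clear ours, since mC/mC is poorly bound too. So I'll denature fully, immobilise the strands promptly to stop them reannealing, and quantify by dot blot, expressing product per starting mC. First I'll put synthetic hmC/C and hmC/mC standards through those steps. Equal amounts should give equal signals, and I'll require that before comparing rates.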